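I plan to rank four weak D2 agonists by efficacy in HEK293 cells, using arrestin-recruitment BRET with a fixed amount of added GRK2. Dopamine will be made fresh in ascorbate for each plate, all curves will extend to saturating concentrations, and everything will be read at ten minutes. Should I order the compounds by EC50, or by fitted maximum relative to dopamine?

Dopamine oxidation is the familiar worry, but fresh solutions in ascorbate cover that.

The subtler question with any plateau is whether it belongs to the compound or to the assay. Where amplification lets slight activity fill the signal range, weak and strong inputs look alike. D2 GαoA BRET can do this, lifting even an agonist reported inactive in cAMP assays to dopamine's maximum. Reports vary, so users of that sensor should check it with aripiprazole, and judge bias from dopamine-normalised transduction coefficients.

You, however, are measuring arrestin binding to the receptor, which involves little amplification. Weak agonists stay well below dopamine there, even with added GRK2.

Use the fitted maxima, since EC50 depends heavily on affinity. Leave each top free, express it as a percentage of dopamine's on the same plate, and report the order as efficacy for arrestin recruitment.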